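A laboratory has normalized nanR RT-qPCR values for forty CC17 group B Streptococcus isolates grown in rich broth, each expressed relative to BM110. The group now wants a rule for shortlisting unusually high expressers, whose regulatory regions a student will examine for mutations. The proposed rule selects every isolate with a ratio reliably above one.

The denominator is BM110, which transforms easily because it lacks SagCOH1II. About 91% of CC17 isolates carry this restriction-modification system, whose methylation raises nanR transcription.

Let unmethylated expression, shared by BM110 and a deletion mutant, be L. Carriers express F × L, with F above one, so their ratio is FL/L = F. The rule would therefore select roughly 40 × 0.91, or 36, ordinary isolates despite their clonality.

Type the isolates by PCR, estimate F as the median carrier ratio, and divide each carrier's ratio by it. Shortlist those still reproducibly high, judging only noncarriers against BM110.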